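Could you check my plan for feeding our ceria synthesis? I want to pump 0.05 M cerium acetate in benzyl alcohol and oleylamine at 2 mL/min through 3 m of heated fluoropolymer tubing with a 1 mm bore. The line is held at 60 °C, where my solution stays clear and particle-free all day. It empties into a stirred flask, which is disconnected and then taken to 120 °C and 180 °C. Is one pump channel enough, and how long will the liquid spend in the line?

One channel is enough. This mixture blocks tubing when it is heated enough to form ceria inside it. That is when you would introduce water and let the resulting steam help move the droplets through. Your solution remains free of particles at the line temperature, and the oxide forms later in the flask, so you can treat this as an ordinary liquid transfer.

1. Calibrate the pump with the warm solution, because viscosity can affect delivery.
2. Calculate the mean transit time as πr²L/Q. A radius of 0.05 cm and a length of 300 cm give 2.36 mL, which takes about 71 seconds at 2 mL/min. Nothing boils, so that estimate holds.
3. Prime the line before dosing so that its volume does not come out of your charge.
4. Dose by time. Each minute delivers 0.1 mmol of cerium, equivalent to at most 17.2 mg of ceria.
5. Disconnect, flush the line with warm solvent, and heat the flask according to your normal recipe.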